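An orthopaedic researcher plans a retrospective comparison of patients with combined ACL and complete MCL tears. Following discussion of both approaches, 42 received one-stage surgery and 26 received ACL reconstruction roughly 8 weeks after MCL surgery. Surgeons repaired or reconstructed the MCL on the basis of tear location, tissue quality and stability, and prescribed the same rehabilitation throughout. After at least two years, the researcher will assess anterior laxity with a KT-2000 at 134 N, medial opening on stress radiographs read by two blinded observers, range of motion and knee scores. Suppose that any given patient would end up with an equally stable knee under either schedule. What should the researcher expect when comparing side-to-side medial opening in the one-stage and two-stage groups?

The detail that stands out is that neither the schedule nor the MCL procedure was randomised. The groups could contain different proportions of repairs and reconstructions, and the two-stage patients probably waited longer after injury for their ACL graft. Could either create a difference in medial opening when staging itself has no effect?

The extra wait is part of the two-stage schedule, so the assumption that each patient would be equally stable either way already covers it. The mix of procedures needs a little arithmetic. To separate the groups, repaired and reconstructed knees would have to heal with different laxity, and be unevenly distributed as well. As a rough illustration, if repairs ended up 1 mm looser and their share differed between groups by 30 percentage points, the group means would differ by only 0.3 mm. A clinically meaningful gap of 1 to 2 mm would need both a much poorer procedure and a very lopsided allocation. That is unlikely here, since everyone had a complete tear, surgeons chose the procedure on the same criteria in both groups, and rehabilitation was identical.

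For comparison, assuming a standard deviation of roughly 1 to 1.5 mm between patients, groups of 42 and 26 give a 95% confidence interval of about ±0.5 to 0.75 mm around the difference. A shift of a few tenths of a millimetre would sit within that uncertainty. Measuring against each patient's other knee removes much of the variation in natural laxity, and blinding keeps the readers from favouring either schedule.

The researcher should therefore expect similar side-to-side medial opening in the two groups, most likely with no statistically significant difference. Both should show a small residual opening, roughly 1 to 2 mm on average after successful surgery, with widely overlapping distributions and means within about a millimetre of each other.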